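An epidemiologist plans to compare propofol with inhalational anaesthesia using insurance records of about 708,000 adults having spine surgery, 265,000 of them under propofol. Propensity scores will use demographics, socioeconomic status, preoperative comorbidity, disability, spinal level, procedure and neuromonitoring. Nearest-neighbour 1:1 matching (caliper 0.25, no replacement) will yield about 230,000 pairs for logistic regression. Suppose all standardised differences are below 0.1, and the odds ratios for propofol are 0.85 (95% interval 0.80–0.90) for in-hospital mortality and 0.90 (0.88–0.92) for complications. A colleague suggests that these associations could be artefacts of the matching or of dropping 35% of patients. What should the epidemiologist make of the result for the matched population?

If these odds ratios were misleading despite good balance, the fault would have to lie somewhere the standardised differences cannot reveal. One candidate is the discarding of patients. However, matching selects on baseline characteristics without reference to outcome, so it has no evident way to manufacture lower mortality. Of the roughly 248,000 people dropped, about 213,000 are inhalational patients, mostly surplus to a 1:1 design, while 87% of propofol patients remain. Their removal changes whom the estimate describes and costs some precision, which the intervals already reflect.

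The more credible blind spot is confounding by something absent from the score, such as urgency or hospital practice. As a rough illustration, a factor that tripled mortality and affected 10% of propofol patients but 15% of inhalational patients would give a ratio near 0.92, about half the apparent benefit. That is plausible in insurance records, but it would affect an analysis of the full cohort too.

The epidemiologist should therefore accept the association for the matched population: propofol is associated with about 15% lower odds of in-hospital death and 10% lower odds of complications. Neither matching nor the reduced sample is a likely explanation. The result remains observational, so it does not prove causation or necessarily extend to unmatched patients.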